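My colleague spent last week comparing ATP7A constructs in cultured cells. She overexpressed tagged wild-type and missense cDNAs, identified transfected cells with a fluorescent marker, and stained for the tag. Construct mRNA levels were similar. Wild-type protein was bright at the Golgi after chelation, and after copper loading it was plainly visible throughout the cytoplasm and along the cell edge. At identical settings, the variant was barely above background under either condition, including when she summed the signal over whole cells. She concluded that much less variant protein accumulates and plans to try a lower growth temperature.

Her reading is sound, and she should go ahead. Faint ATP7A staining is ambiguous when the assay can detect the protein only while it is crowded into the Golgi. That is the usual position with endogenous protein in patient fibroblasts, where a normal quantity spread around the cell can pass for none. There, a missense line with normal RNA needs a Western blot before anyone speaks of protein loss.

Her copper-loaded wild-type cells show that this limitation does not apply here. The overexpressed protein left the Golgi and remained easy to see, so a comparable amount of dispersed variant would have been visible too. She also examined cells known to be transfected, used the same settings and checked the mRNA. Reduced protein is the straightforward interpretation.

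Instability is therefore a reasonable next thing to test. She should grow parallel cultures at 30 °C and 37 °C and compare variant and wild-type levels on the same blot. Recovery of the variant in the cooler culture would support a folding defect.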